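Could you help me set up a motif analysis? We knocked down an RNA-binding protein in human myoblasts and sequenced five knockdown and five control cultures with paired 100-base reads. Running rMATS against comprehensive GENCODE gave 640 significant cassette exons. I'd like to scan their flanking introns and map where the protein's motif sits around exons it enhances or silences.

Settle which exons belong in the map before scanning. rMATS builds events from the annotation, and GENCODE includes many isoforms myoblasts never make. These can lengthen the list with both real events and nonexistent structures, whose introns would blur your map. Lowering the P cutoff will leave some in, because it tests changing counts without establishing that both paths exist.

1. Rerun on the same alignments, keeping every isoform supported in either knockdown or control. Prune gently, or you will lose real targets.
2. Match events by coordinates, allowing swapped path labels, and flag those found only with full GENCODE.
3. Most importantly, verify inclusion and skipping separately. Use myoblast long reads if available. Otherwise, pool all ten cultures and require split reads on the upstream, downstream and skipping junctions individually. Keep flagged exons that pass.
4. Report unsupported calls divided by significant calls for each annotation, at several minimum read counts.

Build the map from supported exons, with unchanged exons passing the same check as background. This screen has not been formally validated, so confirm key targets by RT-PCR.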